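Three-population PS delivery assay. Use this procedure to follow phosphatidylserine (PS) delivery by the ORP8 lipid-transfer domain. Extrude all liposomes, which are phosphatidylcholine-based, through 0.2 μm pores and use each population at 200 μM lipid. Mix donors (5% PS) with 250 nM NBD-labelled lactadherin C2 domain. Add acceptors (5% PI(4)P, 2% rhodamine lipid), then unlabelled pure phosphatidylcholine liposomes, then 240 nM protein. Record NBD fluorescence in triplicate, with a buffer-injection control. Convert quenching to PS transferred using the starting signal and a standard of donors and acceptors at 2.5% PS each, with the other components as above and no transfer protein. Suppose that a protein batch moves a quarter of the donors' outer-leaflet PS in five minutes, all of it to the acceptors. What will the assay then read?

The expected reading is about 1.25 μM PS transferred at five minutes. Donors contain 10 μM PS, of which roughly 5 μM is in the outer leaflet. The standard mimics equal sharing, or 2.5 μM transferred, so moving a quarter gives about half the standard's quenching as the sensor follows PS onto the rhodamine acceptors.

The unlabelled liposomes could distort this conversion if they scattered light differently in sample and standard, or drew off much of the sensor. However, they are present at the same concentration in both, so their optical contribution cancels when the starting signal is taken after all three populations are mixed. Lactadherin C2 also binds pure phosphatidylcholine very weakly, and accessible PS exceeds the sensor about twentyfold. Any slight background binding is shared by the standard, and no PS reaches this population in the case described.

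The straightforward reading holds. The assay will report approximately 1.25 μM PS delivered, or 25% of the accessible pool, averaging about one PS per protein per minute.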